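How much of something you find depends on how fast it leaves as well as how fast it arrives.

Bacteria inside host cells, briefly fed a cell wall label, can keep a steady total signal for hours. The wall looks inert, yet it is being rapidly dismantled while leftover label is built in.

In developing mouse cortex, sister cells called astrocytes are often found side by side after division has nearly stopped. They look newly born, but pairs separate more slowly with age, and some probably never part. In both cases, a steady amount conceals the rate.

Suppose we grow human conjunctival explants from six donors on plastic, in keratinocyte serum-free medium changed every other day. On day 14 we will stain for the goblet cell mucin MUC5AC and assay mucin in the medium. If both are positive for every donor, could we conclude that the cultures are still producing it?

Here too, material present on one day would stand in for an ongoing process, and anything that drains slowly outlasts its supply. Goblet cells come from the donor already loaded. Like the lingering pairs, their mucin may record earlier activity, so we would overrate the cultures.

Under these conditions, staining and some secretion persist, possibly from old stores, after MUC5AC mRNA is undetectable and full-size protein has nearly gone. To test production, freeze each donor's fresh epithelium on day 0, and harvest outgrowths without the explants on days 7 and 14. Follow the transcript by RT-qPCR, the protein at about 500 kDa and above by blot, and stored and secreted mucin per unit of cell protein. Judge each against day 0, and claim continuing production only if all remain measurable and hold up through the second week.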